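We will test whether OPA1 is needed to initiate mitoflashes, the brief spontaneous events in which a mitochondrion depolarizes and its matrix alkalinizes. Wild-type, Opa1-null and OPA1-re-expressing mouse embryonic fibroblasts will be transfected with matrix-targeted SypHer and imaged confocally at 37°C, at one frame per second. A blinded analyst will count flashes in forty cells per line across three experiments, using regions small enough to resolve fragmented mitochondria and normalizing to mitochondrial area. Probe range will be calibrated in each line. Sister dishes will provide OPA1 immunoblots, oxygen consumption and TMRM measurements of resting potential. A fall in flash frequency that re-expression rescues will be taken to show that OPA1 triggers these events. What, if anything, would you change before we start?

A flash has two parts here, depolarization and alkalinization, and SypHer reports only the second. The matrix presumably alkalinizes because a drop in potential lets the respiratory chain pump protons faster. Seeing a flash therefore depends on both an initiating event and a chain able to respond.

Opa1-null cells have fragmented mitochondria, but the small regions and area normalization should deal reasonably with that. Calibration covers differences in probe range, and blinding covers the analyst's expectations. Re-expression addresses unrelated peculiarities of the null line.

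Losing OPA1 also tends to disorder cristae, deplete mitochondrial DNA and weaken respiration, which troubles me more. A null mitochondrion might depolarize just as often yet produce a pH rise too small to count, though results on this differ between labs. Restoring OPA1 could restore pumping and make those events visible again. I would then see exactly the predicted loss and rescue, even if OPA1 had no role in initiation.

Would the sister dishes expose this? Low oxygen consumption would raise the suspicion without revealing whether events had been missed. Resting TMRM could look acceptable because ATP synthase running backward can sustain the potential. Calibration shows that the probe can report a pH change, but says nothing about whether the organelle can generate one. I need to see the electrical event itself.

I would move TMRM into the SypHer dishes at a low, nonquenching concentration, image both together, and make transient depolarizations, scored independently of pH, the primary count. My one check would be a pilot confirming that null mitochondria hold enough dye to reveal a drop under gentle illumination. If depolarizations persist while pH flashes vanish, OPA1 is dispensable for initiation. If both fall and both are rescued, I would conclude that OPA1 is needed for normal initiation, though that falls short of showing it is the trigger. I cannot predict which outcome you will get, but I am quite sure SypHer alone cannot distinguish them.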